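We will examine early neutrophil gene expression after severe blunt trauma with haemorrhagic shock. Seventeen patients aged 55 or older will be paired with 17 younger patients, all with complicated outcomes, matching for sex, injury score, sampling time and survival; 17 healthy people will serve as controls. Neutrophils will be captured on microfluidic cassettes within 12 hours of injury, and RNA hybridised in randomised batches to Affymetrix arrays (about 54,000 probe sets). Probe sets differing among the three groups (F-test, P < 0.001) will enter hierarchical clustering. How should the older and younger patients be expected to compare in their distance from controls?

Distance from controls combines the response to injury with any baseline difference. Because one control group serves both patient groups, age does not cancel: if the controls are young, ordinary ageing adds to the older patients' distance. However, severe trauma shifts thousands of neutrophil transcripts, many severalfold, whereas resting age differences are much smaller. This could blur a narrow gap, but should not dominate the pattern.

Selection by F-test favours separation, yet only about 54 probe sets should pass by chance, against probably thousands responding to injury. It also does not dictate which patient group lies farther away.

Matching on injury score and complications does not guarantee an equal biological response. Older people can develop complications with less inflammatory provocation, and aged neutrophils generally respond less vigorously to acute stimulation. Their worse prognosis therefore need not imply a larger early transcriptional change.

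Both patient groups should lie far from controls and resemble each other more than either resembles health. The likeliest difference is that older patients lie modestly closer to controls, reflecting a blunted early response, with overlap between individuals. That ordering is less certain than the injury effect, and should be assessed from distances to the control centroid, since dendrogram leaf order does not measure it.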